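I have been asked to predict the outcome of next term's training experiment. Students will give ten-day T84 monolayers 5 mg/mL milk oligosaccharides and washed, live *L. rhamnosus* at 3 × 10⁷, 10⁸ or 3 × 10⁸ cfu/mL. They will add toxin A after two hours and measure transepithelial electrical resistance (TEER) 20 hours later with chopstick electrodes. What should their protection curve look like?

My first instinct is to draw a rising line, but these doses are only starting populations, and they have all night to change. Organisms that begin near the limit of their surroundings tend to end at that limit, whether or not they get a supplement. Any benefit that depends on a growth advantage can then disappear.

All three groups will probably end at similar densities, much as they would without oligosaccharides. Growth can't be the whole story, because some species grow without protecting. Still, this pairing loses protection above 10⁷ cfu/mL, so I expect little or none, and possibly lower TEER than with toxin alone. The students would conclude that the combination is useless.

I'll recommend starting near 10⁵ cfu/mL, within a tenfold series from 10³ to 10⁸, each dose challenged with and without oligosaccharides. Then I would expect a hump, with considerable protection at 10⁴ and 10⁶ and the best between them, although our stock needs a trial run. The handout must tell them to judge doses under toxin. Yellow medium near pH 5 can accompany good protection, and high TEER without toxin can conceal an overdose.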